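Bare carbon nanotubes can withstand 400 °C in oxygen, yet tubes coated with polyamine probably start burning along with their coating. A chemist who calls all the lost weight polymer overestimates it, even after subtracting a bare-tube control.

Similarly, the protein Gag, spun out of culture fluid, is used to score non-infectious virus-like particles. A mutant can score well without building any recognisable ones, probably because protein-laden membrane debris also pellets. Neither method separates its target from accompanying material.

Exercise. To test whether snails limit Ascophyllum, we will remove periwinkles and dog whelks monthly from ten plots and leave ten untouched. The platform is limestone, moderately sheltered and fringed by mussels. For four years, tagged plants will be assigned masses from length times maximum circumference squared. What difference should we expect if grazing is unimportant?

Solution. This design also gives a composite reading a single label, so anything extra becomes more of the target. Girth answers to the weight loss or pellet, and entangled mussels to the burnt tubes or debris. Dog whelks eat mussels, so removal plots may accumulate more and appear to grow more seaweed, falsely implicating grazers.

Maximum girth excels on clean plants, but here mussels inflate it, and prising apart their threads breaks shoots. In all twenty plots, use length times circumference 2–3 cm above the holdfast. Calibrate on log scales with about 200 outside plants, cleaned before weighing, and compare plot totals, since individual estimates will be less precise.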